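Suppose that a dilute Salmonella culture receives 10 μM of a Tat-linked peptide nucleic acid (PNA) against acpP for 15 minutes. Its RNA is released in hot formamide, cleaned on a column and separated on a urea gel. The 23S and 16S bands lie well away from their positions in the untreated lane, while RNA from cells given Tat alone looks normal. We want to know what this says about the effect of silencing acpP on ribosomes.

Write a band's position as

position = baseline + biological change + extraction effect.

Subtracting the untreated position cancels the last term only if extraction affects both samples equally. With Tat-PNA it need not, since hot formamide extraction can displace rRNA bands from conjugate-treated cells despite column cleanup. Free Tat does not reproduce this, so subtracting that lane fails too.

We must therefore hold the biology fixed and vary the lysis. Divide one conjugate-treated culture. Lyse half in hot formamide and half in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature, followed by 3.5 volumes of RLT buffer. Purify both on miRNeasy columns at 60% ethanol. Process untreated and scrambled-conjugate cultures likewise, and load equal masses.

For each lysis, define

D = treated position − untreated position.

A length change inside the cells should appear in both halves. If D vanishes with lysozyme, and the scrambled conjugate also shifts with formamide, the extraction is responsible.

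The evidence is narrow and the mechanism untested, so measure D for every intact conjugate you use.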